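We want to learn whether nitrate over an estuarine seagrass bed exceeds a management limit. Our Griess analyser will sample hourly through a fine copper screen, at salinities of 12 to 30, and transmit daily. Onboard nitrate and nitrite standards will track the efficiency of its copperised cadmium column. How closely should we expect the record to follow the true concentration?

Most people would ask about the column ageing, but your paired standards will show that. They cannot see what happens at the screen, which only samples cross. An upstream step can add something that cripples detection downstream, as when stripping human cells from blood cultures yields DNA that ruins sequencing pores, probably through leftover impurities.

Your screen adds copper to a colour reaction, so expect a plausible record that runs low and may hide breaches of the limit. Losses can range from a fifth to nine-tenths, and tend to rise with salinity, defeating a fixed correction. Apparently thiols and chloride in estuary water preserve Cu(I), which decomposes the diazonium intermediate. The column's own coating should remain metallic, so it doesn't vouch for the screen.

Swap the screen for a 0.45 µm polymer filter with plastic fittings, and renew it regularly. To measure the screen's effect, compare both intakes in fresh site water over your salinity range, allowing the hour's standing time. Don't substitute clean standards, even spiked with Cu(II).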